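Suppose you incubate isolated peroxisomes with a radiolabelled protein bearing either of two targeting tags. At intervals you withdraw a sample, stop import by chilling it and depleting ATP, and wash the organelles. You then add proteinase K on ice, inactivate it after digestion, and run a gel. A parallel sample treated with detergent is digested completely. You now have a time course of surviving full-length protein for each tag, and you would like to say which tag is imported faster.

You can read these gels directly. Surviving protein becomes a poor measure when a protease is present during peroxisomal import, because it can probably enter on its folded substrate and keep cutting. That situation calls for imaging where the cargo ends up. Here, import had stopped before the protease arrived, so nothing could carry it inside. The detergent control also shows that protection depends on a membrane. Divide each protected band by its input, subtract the time-zero value, and plot against time. The steeper initial slope identifies the faster tag.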